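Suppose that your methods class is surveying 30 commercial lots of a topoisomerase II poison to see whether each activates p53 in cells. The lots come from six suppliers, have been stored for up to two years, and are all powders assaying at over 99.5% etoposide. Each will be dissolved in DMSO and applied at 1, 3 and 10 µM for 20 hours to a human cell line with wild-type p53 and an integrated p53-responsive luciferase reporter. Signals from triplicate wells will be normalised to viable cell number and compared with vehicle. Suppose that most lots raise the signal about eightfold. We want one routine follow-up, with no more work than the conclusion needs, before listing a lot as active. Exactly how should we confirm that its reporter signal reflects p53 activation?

We already have a strong expectation here, because etoposide causes DNA breaks that stabilise wild-type p53. The usual follow-up would be to look at endogenous p53 and one of its targets, so let's see whether anything calls for more.

Could a contaminant or breakdown product be responsible? With every powder above 99.5% etoposide, and most lots behaving alike, we have little reason to blame supplier or storage. Could DMSO or cell loss explain an eightfold rise? We compare with vehicle and normalise to viable cells. Arrested cells can grow larger and hold more luciferase, but a blot loaded by equal protein would not share that bias.

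Might the compound stabilise luciferase or stimulate the integration site? Measuring endogenous proteins bypasses both, so we don't need a separate counterscreen. We might also worry that p53 accumulates without being active, or that p21 rises by another route. But accumulation of p53 alongside induction of both p21 and a p53-responsive reporter leaves little room for either explanation.

Would we need a p53 knockout? For an unknown compound, it would establish dependence. Here we have 30 samples of one well-understood molecule, and proving its mechanism again for each would be very unlikely to change our list.

So we should use one immunoblot assay for p53 and p21. We treat the same cell line with each reporter-positive lot at 10 µM for 20 hours, lyse the cells, and run equal amounts of protein, with matched DMSO samples on each gel and an ordinary loading control. We list a lot as active when both proteins are clearly above vehicle, using a preset threshold such as twofold.

We can be highly confident that essentially all the lots giving an eightfold signal will confirm, and that blot is enough to list them.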